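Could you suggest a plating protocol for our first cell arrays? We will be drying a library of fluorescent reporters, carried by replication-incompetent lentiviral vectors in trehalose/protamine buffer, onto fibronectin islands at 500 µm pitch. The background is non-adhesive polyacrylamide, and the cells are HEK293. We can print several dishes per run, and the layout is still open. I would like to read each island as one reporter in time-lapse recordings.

Put the cells straight onto the dried array without rinsing it, and keep them in that medium when they go into the incubator. Washing off spare vector and floating cells sounds cleaner, but either wash can leave more cells expressing a neighbour's reporter. Undisturbed vector largely remains at its printed position, whereas moving liquid may carry it, or lightly attached cells bearing it, to the next island.

Here is the plan.

1. Print every reporter twice, include islands with no vector, and give neighbours distinguishable colours or localisations.
2. Store the dishes on ice and seed on the day of printing. Freezing them costs a substantial amount of transduction.
3. Gently pipette cells in complete medium onto the unrinsed surface, aiming for about 40% confluence.
4. Let the dish stand untouched at room temperature for 30 minutes.
5. Transfer it to 37 °C and 5% CO₂ without sloshing. Leave the floating cells in, as they cannot colonise the polyacrylamide.
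6. Record after two to three days, when medium changes and perfusion are fine. By the fourth day, the cells pile into mounds that come off easily.
7. Score contamination as the number of fluorescent cells on no-vector islands divided by all cells on those islands.
8. Confirm that cells sharing an island respond together. The odd cell will still relocate, so give less weight to pixels that are out of step with their island before you average.

Should contamination be high, look for rough pipetting, jolts or overgrowth before considering a wash. Skipping rinses is a starting default drawn from a single laboratory's observations. The size of the benefit is unreported and the mechanism is unproven. You can check it with rinsed and unrinsed dishes from the same run, and should do so whenever the cells, buffer or surface change. Add a rinse only if those dishes come out cleaner.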